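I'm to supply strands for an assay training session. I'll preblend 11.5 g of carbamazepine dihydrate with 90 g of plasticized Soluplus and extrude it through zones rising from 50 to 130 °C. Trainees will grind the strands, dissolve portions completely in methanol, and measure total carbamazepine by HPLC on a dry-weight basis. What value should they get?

Heating a hydrate and a polymer together raises a question of timing, since a transient form can disappear before anything is able to trap it. This drug probably becomes disordered as it loses water, then recrystallizes while the Soluplus is still stiff. For an amorphous product, I would feed it separately into a premelted, cooled carrier, right before intensive kneading.

Crystals may well survive in my strands, then. However, every portion gets fully dissolved before measurement, and a molecule in methanol gives the same peak whether it came from a crystal or a glass. Recrystallization neither adds drug nor removes it.

The dihydrate is about 13% water, so 11.5 g supplies 10 g of carbamazepine in 100 g of dry product. I'll run the ordinary preblend and put about 10% on the answer sheet.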